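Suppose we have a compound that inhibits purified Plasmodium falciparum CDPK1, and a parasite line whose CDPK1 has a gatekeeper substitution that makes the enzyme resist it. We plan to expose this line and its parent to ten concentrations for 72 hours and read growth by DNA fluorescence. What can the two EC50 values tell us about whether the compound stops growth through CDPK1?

Each EC50 reflects both drug binding and the cell's tolerance of inhibition. So R = EC50(mutant)/EC50(parent) isolates binding only if nothing else changes. But gatekeeper-mutant CDPK1 loses about half its activity, and the parasites, while growing normally, are equally or slightly more sensitive. An R near one is therefore confounded.

Each unknown needs its own measurement: substrate phosphorylation per amount of enzyme for activity, two independent mutant clones for clonal differences, an unrelated drug for general sensitivity, and CDPK1 inhibition in treated parasites for target engagement. Collect all four before rejecting CDPK1.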